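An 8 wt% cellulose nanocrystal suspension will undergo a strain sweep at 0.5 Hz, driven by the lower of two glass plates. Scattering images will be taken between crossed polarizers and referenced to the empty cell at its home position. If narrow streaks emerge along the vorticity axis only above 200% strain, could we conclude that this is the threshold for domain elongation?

The supposed signal begins when a transparent part travels far from where its reference was taken. A control vouches only for the configuration it sampled, so something new in the image may simply mean something new in the light path.

Above 200%, the plate could be reaching a patch that streaks by itself, as glass fixtures can even between crossed polarizers. Sample birefringence also changes with strain. Your threshold might therefore announce elongation where none occurs.

Please add blanks at several lower-plate rotations covering the whole excursion, with beam position, polarizers, exposure and gain unchanged. Where they streak, clean and repeat, then mask remaining artifacts identically at every strain before azimuthal analysis. Claim elongation only for streaks that are absent from all blanks, survive cleaning and reloading, and respond reproducibly to deformation. Without that control, state that their origin is undetermined.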